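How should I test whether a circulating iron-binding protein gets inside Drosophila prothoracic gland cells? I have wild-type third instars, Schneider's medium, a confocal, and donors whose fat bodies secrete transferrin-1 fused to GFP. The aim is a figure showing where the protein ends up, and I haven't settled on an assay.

Best answer. With any tagged transporter, ask how much tag accompanies a normal delivery. If a handful of molecules can satisfy the tissue, their arrival may be too faint to see. That is one possible reason why ferritin-GFP, at roughly one tag per thousand iron atoms, can be missed in this gland although ferritin apparently supplies it. Obstruction by the tag is another.

Your protein is transferrin, however, which has about one tag per iron atom, and whose GFP fusion visibly enters this gland. Ordinary imaging suits your question. Incubate unlabelled brain-ring gland complexes with donor hemolymph, wash, and take optical sections alongside glands given untagged hemolymph. Score the GFP inside the cells.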